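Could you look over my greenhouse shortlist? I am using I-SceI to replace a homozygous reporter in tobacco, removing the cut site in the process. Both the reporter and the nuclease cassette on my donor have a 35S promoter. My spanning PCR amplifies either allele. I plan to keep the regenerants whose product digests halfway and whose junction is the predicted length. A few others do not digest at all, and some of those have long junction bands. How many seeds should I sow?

Change the shortlist before sowing. Put the undigestible plants with junctions first, long bands included, provided your starting-line control cuts completely. Losing both sites probably signals strong, early cutting, which favors a replacement that reaches the seed. A long junction can be true targeting with end joining on that side.

Your current favorites resemble heterozygotes, but the 35S promoter lets your donor recombine into a convincing junction and land elsewhere. Their leaf changes may also miss the germline. Map your primers against the whole construct, and give these plants only leftover space.

Self each candidate and sow enough to genotype twelve seedlings, or more for suspected chimeras. Twelve gives a 97% chance of a replacement homozygote from a nonchimeric heterozygote. Look for seedlings with the junction and no product in an original-allele PCR. Sequence their spanning product to confirm that only the replacement remains, then check both ends by blotting and long-range PCR.

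This priority has limited evidence behind it, and end joining alone can destroy both sites, so the seedlings are your real test.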